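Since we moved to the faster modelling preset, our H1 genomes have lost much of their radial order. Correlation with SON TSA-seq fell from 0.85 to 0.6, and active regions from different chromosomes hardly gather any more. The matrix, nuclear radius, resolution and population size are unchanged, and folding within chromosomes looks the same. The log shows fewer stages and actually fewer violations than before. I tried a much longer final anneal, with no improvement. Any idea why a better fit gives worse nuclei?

The preset probably skips the last stages, which add low-probability contacts. These include most interchromosomal contacts, which are individually rare but so numerous that together they drive radial order and active clustering. Fewer restraints are easier to satisfy, and annealing cannot recover missing ones.

1. Compare final probability cutoffs and interchromosomal restraint counts in both logs.
2. If the cutoff rose, restore the missing stages, stepping down at least to your old value. For 1,000 structures at 200 kb, aim for an interchromosomal cutoff of about 0.002, checking that SON correlation improves, since noisy maps may not benefit. Continue from your current structures if possible.
3. If the cutoffs match, check for separate interchromosomal filtering or fewer contact reassignment rounds, and restore those settings.

Failing that, return to the old preset and save time with smaller pilot populations, keeping final runs full size to represent the rarest contacts. Judge runs by SON correlation and agreement with the full interchromosomal matrix, since violations count only the restraints imposed.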